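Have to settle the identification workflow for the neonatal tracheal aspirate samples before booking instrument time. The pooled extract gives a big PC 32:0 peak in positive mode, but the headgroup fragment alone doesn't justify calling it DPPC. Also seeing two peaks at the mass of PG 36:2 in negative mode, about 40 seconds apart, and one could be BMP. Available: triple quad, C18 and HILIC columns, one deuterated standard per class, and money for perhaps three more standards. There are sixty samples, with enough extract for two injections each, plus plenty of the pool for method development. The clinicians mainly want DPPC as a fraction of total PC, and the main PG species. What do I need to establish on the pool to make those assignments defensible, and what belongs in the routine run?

You need to establish the acyl chains of PC 32:0 and the class of each 36:2 peak. I'd buy PC 14:0/18:0, PG 18:1/18:1 and BMP 18:1/18:1, assuming your deuterated PC is DPPC. Otherwise, buy DPPC instead of the PG.

On the pool:

1. Fragment the PC 32:0 formate adduct (m/z 778.6) in negative mode on C18. DPPC gives 255.2, whereas 14:0/18:0 gives 227.2 and 283.3. Use the standard to estimate that isomer's contribution.
2. Examine both 36:2 peaks as ammonium adducts (792.6). PG loses 189 to give 603.5, while BMP 18:1/18:1 gives 339.3. Confirm by spiking and by HILIC separation.
3. Check their chains from 773.5, since both could be PG: 18:1/18:1 gives 281.2, and 18:0/18:2 gives 283.3 and 279.2.
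4. Survey the PC and PG species, then run a dilution series, because DPPC readily saturates the detector.

For the samples, use one diluted positive HILIC injection for all PCs by m/z 184, where near coelution with the internal standard makes the ratio more reliable. Apply isotope corrections. Use the second injection on C18 in negative mode for PG chain transitions and the PC 32:0 isomer check, provided PG and BMP separate. Run the pool every ten injections.

If other isomers are negligible, report DPPC as a percentage of summed PC. Otherwise, report PC 32:0 with an estimated DPPC share.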